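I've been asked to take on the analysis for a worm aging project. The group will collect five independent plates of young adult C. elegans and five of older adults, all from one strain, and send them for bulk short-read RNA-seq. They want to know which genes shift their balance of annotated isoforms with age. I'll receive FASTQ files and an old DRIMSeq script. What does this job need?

My counts will be estimates. The sequencer reads fragments, many fragments fit several isoforms, and Salmon apportions them by probability. That adds variance, which I can measure per transcript as quantification overdispersion and divide out.

It would be easy to divide once and reuse the old script. But in simulated mouse data, DRIMSeq's false discovery rate (FDR) is excessive with or without division, so I'll retire it.

First I'll ask Salmon for 100 Gibbs resamples per sample. Next come catchSalmon and `catch$counts / catch$annotation$Overdispersion`, followed by filtering and normalization. Then I'll run glmQLFit and diffSplice, making sure I have edgeR 4.6.0 and limma 3.64.0 or later. In the mouse simulations that route orders the candidates best and holds FDR. I can't say how much credit belongs to division.

If the group wants a second opinion, I must match input to tool. DEXSeq gets divided counts, which bring its gene-level FDR into line, and I'll ignore its overly liberal transcript tests. For satuRn I'll keep raw estimates, because dividing spoils its rankings. An empty list from its empirical P-values would tell me little with five replicates.

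Will this carry over to worms? I expect so if the plates vary little, but it is known for two groups with twofold changes, and even labs' results are inconsistent. So I'll simulate several batches of reads from the worm annotation, five against five, with our variability, planted switches and unchanged genes. After Salmon, I'll run edgeR and any second tool on each input, once with separate filters and once with a common transcript list. A difference that the common list removes points to filtering. One that survives points to the divided values without explaining the mechanism.

I'll throw out options with too many false calls and choose the most sensitive of the rest. In a near tie, I'm going with edgeR on divided counts.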